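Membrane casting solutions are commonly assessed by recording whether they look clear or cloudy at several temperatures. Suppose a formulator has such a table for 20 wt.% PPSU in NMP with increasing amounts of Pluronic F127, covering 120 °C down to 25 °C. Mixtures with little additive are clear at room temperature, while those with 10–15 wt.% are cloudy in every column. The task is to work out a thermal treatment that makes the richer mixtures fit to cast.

Cloudiness in this system appears above a demixing temperature, and that temperature falls as additive content increases. Call it Td. At equilibrium, a mixture is single-phase only when T < Td.

At 10–15 wt.% F127, Td lies below 20 °C. Every temperature from there to boiling, near 200 °C, therefore gives two phases, which rules out any warm clearing hold.

It follows that homogenizing requires cold. A cold solution may gel, however, so it must come back to room temperature to flow. This crosses Td again, but demixing takes time, leaving an interval in which the liquid is clear and metastable. Further heating risks losing that interval, so hot operations must come first.

The sequence is thus to dissolve at 120 °C for about 5 hours, degas at 60 °C for about 12 hours, cool and remix, chill sealed to about −16 °C, return passively to 20–25 °C, and cast promptly.

This argument gives neither the chilling time nor the usable interval, and neither is established. Start with overnight, and time the return of haze in a reserved sample.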